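To find out whether a soil bacterium mutates in response to ultraviolet light, you irradiate it, let it regrow and count the mutants. Some isolates look unresponsive at the standard high dose, yet respond strongly to a small fraction of it. The big dose probably kills the cells you hoped to count.

Now take a chemist surveying ketones in natural organic matter by attaching nitrogen to them. As she adds reagent, labelling rises and then falls again, and no one can yet explain the fall. She does better with a moderate amount and more days. For both workers, the best result lies well short of maximum effort.

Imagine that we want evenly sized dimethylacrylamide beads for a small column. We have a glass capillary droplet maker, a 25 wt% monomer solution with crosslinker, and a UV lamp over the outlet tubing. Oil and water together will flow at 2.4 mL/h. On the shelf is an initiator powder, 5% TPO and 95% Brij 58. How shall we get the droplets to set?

We must decide how hard to push, and once again the forceful choice may land us on the downward slope. For the radiation or the reagent, read powder, and for mutants or labels, read beads of the right size. With a related monomer, N-acryloyl glycine, 0.1 wt% is already enough to destroy uniformity. The probable culprit is Brij 58, a surfactant, which makes jetting easier. Our beads could cure beautifully and still be useless.

That related monomer, at 25 wt%, sets with only 0.001 wt% powder given about 20 minutes of light. Ours needs testing, so try films at 0.1, 0.01 and 0.001 wt%, and pick the lowest that reliably gels. Keep the monomer concentrated, and allow at least ten film gel times, starting with 0.8 mL of lit tubing for 20 minutes. Then size 100 beads, aiming for a coefficient of variation below 10%. If they are undercured, give them longer before you give them more powder.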